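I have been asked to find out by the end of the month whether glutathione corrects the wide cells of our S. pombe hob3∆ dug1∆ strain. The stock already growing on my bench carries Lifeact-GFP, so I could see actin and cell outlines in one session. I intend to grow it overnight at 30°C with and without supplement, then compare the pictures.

The Lifeact-GFP in that stock is what needs attention. It comes with a milder shape defect, and in this double mutant I should expect no visible response to glutathione, although untagged cells narrow to about wild-type width. The tag might leave little to fix, or I might miss a change by eye. Either way, my pictures could make me discard a working supplement.

I need untagged wild type, hob3∆ and hob3∆ dug1∆ from the freezer. Both mutants belong in the experiment, since glutathione does not narrow hob3∆ while the degrading enzyme Dug1 is present. Each strain also needs an untreated flask, because losing dug1 corrects much of the defect by itself.

I will grow three biological replicates in liquid EMM2, with and without 1 mM glutathione, for 16 hours at 30°C. After calcofluor staining, I will measure width at the septum and score septum shape and brightness separately. Rescue is untreated width minus treated width within each strain. My answer will rest on those untagged measurements.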